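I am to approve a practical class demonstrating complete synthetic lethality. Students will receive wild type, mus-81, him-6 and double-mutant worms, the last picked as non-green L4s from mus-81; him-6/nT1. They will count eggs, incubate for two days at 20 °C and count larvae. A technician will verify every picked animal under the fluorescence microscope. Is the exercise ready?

Beginners might mix in balanced siblings, but the technician's check takes care of that.

I am less comfortable that a claim about two genes rests on a single parental stock. Getting rid of a balancer doesn't ensure that it has no bearing on the next brood, and agreement across a whole class means little when everyone's animals share a source. These nT1-derived mothers should give no larvae at any bench. The demonstration would look flawless while teaching that the genotype can never reproduce, which is wrong.

Derived from mus-81/hT2; him-6, the double mutant gives about 15–20% viable progeny. The difference is unexplained, and strain background could play a part. I'll obtain the hT2 stock, supply first-generation non-green L4s, and retitle the exercise as a synthetic reduction in viability. Students can compare their counts with the product of the single-mutant values, about 36%. If we keep the nT1 plates, they will be labelled by balancer, and the handout will explain that a zero needs confirming through a different balancer before it is credited to the genotype.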